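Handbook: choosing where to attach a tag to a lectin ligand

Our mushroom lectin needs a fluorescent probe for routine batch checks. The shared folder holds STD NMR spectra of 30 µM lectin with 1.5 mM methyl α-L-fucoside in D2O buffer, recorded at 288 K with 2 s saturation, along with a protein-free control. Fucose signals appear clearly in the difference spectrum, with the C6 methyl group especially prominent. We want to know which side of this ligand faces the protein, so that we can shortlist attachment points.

Map the contacts directly from the spectra in hand, using the ordinary procedure. Extra ligands are needed when an oligosaccharide shows only its terminal sugar, because a silent neighbouring residue may still be required for binding. That situation calls for testing a linkage isomer and the terminal sugar's methyl glycoside. Here the ligand is already a monosaccharide glycoside, so there is no neighbouring sugar to overlook.

1. Inspect the protein-free control. Its difference spectrum should be blank, because direct irradiation of the ligand can imitate binding. Look particularly at the C6 methyl group, which lies closest to the usual upfield saturation frequency.
2. Assign the ligand protons in the off-resonance spectrum. Mark overlapped ones as undetermined, since their intensity cannot be credited to one position.
3. Calculate STD = (Ioff − Ion)/Ioff for each resolved signal, where Ioff and Ion are the intensities without and with protein saturation. Dividing by Ioff stops a methyl group from looking important merely because it has three protons.
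4. Set the largest value to 100% and scale the others to it, so that positions are easy to compare. Higher values suggest closer approach to protein protons. Treat the ranking as approximate, because relaxation rates also affect it.
5. Shortlist attachment points on the weakly saturated side, where a tag is least likely to collide with the protein. Hydroxyl hydrogen bonds are not directly seen in D2O, so a weak ring proton does not guarantee that the adjacent hydroxyl is free to modify.
6. Confirm that the finished probe binds and that unlabelled fucoside displaces it, since the tag could change the interaction.

Report that the fucoside binds detectably at 1.5 mM, and file the contact map with its acquisition conditions.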